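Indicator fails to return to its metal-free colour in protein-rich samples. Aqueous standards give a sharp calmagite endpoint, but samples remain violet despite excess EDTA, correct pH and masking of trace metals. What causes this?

The likeliest cause is calmagite binding to protein, especially albumin. Binding alters the dye's spectrum and acid-base balance, so it can stay violet even after EDTA has taken all the metal. Slow metal release and background sample colour are the other possibilities.

To distinguish them, add excess EDTA to a fresh buffered sample, wait ten minutes, then add the indicator. Violet points to protein binding, which you can confirm by adding albumin to a blue, overtitrated standard. Blue suggests slow release, so add a known excess of EDTA first and back-titrate with standard magnesium. If the sample is already reddish without indicator, dilute it or follow the endpoint photometrically.

For protein binding, mix the sample with an equal volume of 10% trichloroacetic acid, leave it on ice for ten minutes and spin at about 10,000 g for ten minutes. This also releases bound calcium and magnesium. Neutralise a measured portion of supernatant with NaOH so that it doesn't overwhelm your pH 10 buffer, then add buffer and fresh indicator and titrate, allowing for the dilution. Carry a blank and a spiked sample through the same steps.

If the endpoint or recovery is still poor, ash the samples or use flame atomic absorption.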